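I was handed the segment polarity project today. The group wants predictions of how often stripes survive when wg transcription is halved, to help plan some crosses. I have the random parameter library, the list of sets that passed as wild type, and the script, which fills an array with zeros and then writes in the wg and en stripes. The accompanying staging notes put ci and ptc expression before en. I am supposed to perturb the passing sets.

My predictions will inherit whatever selected that list. Those zeros let WG induce misplaced en while CN is still accumulating, so I may be missing most of the usable sets and favoring ones with weak WG signaling. That could distort a dosage prediction.

I will return to the whole library. For each set, I will root-find the steady levels of ci, CI, CN, ptc and PTC without EN or HH, and write them into every cell except the en cells. Then I will reselect and halve wg transcription. I cannot yet tell how far the prediction will move, so I will compare both lists.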